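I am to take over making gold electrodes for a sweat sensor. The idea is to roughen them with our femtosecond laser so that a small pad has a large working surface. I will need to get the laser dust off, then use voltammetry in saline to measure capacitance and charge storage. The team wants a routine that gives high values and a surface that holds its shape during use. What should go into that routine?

Most people would reach for a minute of ethanol sonication and then take a micrograph to confirm that the roughness is still there. I can't rely on that picture. When the platinum-iridium alloy Pt-10Ir is textured near 10 J/cm², that same minute breaks off pieces of texture up to about 10 µm long, and the surface looks well textured anyway. A CO₂-snow jet removes pieces only up to about 4 µm there, leaves more capacitance and generally more charge storage, and steadies the shape about as well in the short term.

That knowledge belongs to Pt-10Ir. Gold might respond differently, and I can't assume that turning the bath down would protect it, so I will compare the two cleaners directly.

1. I will prepare six matched gold electrodes with identical laser settings and assign three to each cleaner.
2. Before any cleaning, I will take electron micrographs at spots I can find again from a corner or scribe mark. This matters most, because without them I can't tell what has gone.
3. I will sonicate three in ethanol for one minute. The other three will get CO₂ snow from a nozzle at about 30° to the stage.
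4. I will return to exactly the same spots and look for missing micron-sized features, which indicate breakage.
5. I will run 45 voltammetry cycles in saline on all six and obtain capacitance and charge storage.
6. I will image those spots a third time to see how well the shape has held.

The outcome will tell me which cleaner serves us better. It won't establish that breakage is behind any electrical gap, and equal results could mean that both cleaners harm the gold.

If snow retains more texture, capacitance or charge storage and is comparably stable, the routine will be to lase in segments and spray each one as it is finished. If it doesn't, I will write sonication into the routine.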